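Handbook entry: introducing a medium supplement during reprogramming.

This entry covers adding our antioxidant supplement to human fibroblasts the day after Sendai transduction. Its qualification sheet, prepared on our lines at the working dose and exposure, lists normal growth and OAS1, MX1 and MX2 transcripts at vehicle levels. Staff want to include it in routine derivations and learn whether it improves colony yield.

Sendai supplies reprogramming factors only while its RNA keeps replicating. Interferon-inducing additives such as CM272 therefore risk total failure, and call for omission or another vector. This supplement leaves interferon response genes unchanged, so test it normally.

1. Seed the usual number of wells, because no gain is established yet.
2. Split each transduction between supplement and vehicle, so that donor and vector lot match.
3. Compare colonies per cell seeded around day 30, which corrects for seeding differences.
4. Adopt the supplement if the gain repeats, since donors vary.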